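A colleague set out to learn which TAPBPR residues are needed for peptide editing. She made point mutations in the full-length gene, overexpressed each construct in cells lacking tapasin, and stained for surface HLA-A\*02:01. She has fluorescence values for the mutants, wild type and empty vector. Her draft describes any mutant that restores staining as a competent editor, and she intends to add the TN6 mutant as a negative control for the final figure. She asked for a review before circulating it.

Most people would start with the full-length gene, as she did, and expect TN6 to mark the baseline. However, TN6 is known to be inactive against folded MHC-I. Native TAPBPR resides largely in the ER and Golgi, where it also encounters partly folded molecules, and in this format TN6 rescues broadly as well as wild type. Chaperoning of nascent MHC-I is the likely explanation, although that is inferred. Her competent editors could therefore include mutants that cannot edit.

I recommend the following revision.

1. Fuse each luminal domain to the HLA-G transmembrane domain, replacing the native anchor and tail. This is the decisive change, because the chimera reaches the surface and its rescue depends on engaging folded MHC-I.
2. Before repeating the panel, test wild type and TN6 in both formats beside empty vector.
3. Within each format, convert fluorescence to (mutant − vector)/(wild type − vector). TN6 should score high as the native protein and near zero as the chimera. If chimeric TN6 rescues, the signal cannot be read as editing.
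4. Score the chimeric mutants in the same way, and measure total and surface TAPBPR. An active protein can fail to rescue, possibly because it accumulates inside the cell and traps MHC-I.
5. Verify the important mutants as purified ectodomains. Follow fluorescent peptide loading by polarization, using a moderately stable placeholder with little spontaneous exchange. Fit one exponential per TAPBPR concentration, and compare slopes of apparent rate against concentration.

Her existing data remain useful as a measure of intracellular chaperoning, with empty vector as the baseline and perhaps a core-disrupting mutant as the inactive control. The evidence for the TN6 contrast is limited to overexpression in one cell line with HLA-A\*02:01. She should repeat step 2 for any other allotype, since even the wild-type chimera does not rescue HLA-A\*01:01.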